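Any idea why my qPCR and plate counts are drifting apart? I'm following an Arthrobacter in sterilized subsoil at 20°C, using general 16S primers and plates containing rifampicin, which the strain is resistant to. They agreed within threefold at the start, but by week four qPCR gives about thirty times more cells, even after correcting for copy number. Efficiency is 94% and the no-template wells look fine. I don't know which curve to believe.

My best bet is that qPCR is counting DNA from dead cells, which can persist in sterilized soil, so trust the plates as a minimum live count. That fits especially well if plate counts fell while qPCR stayed level.

Plate one sample with and without rifampicin, keeping the plates for at least a week. Extra Arthrobacter colonies without it mean stressed cells are failing on the antibiotic, so drop the selection if nothing else grows. Different colonies suggest contaminants or regrown survivors of sterilization, especially if qPCR rose. General 16S primers count both, so switch to strain-specific primers and resterilized soil. Test uninoculated soil both ways too, after incubating it moist, since even heavily irradiated soil can hold survivors that an initial check misses.

If the plates match, treat a soil suspension with propidium monoazide before extraction, alongside a heat-killed control. A large drop in signal points to dead-cell DNA. If only the control drops, suspect clumped or nonculturable cells, and disperse in 0.1% sodium pyrophosphate before replating.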